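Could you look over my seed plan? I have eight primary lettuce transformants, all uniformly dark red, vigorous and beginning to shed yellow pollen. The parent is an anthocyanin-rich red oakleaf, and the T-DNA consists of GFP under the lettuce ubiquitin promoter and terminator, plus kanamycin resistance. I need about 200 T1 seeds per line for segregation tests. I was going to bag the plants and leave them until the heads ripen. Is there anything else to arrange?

Bag them and let them self as planned. Deep color warns of poor seed set when it comes from strong RUBY expression, which apparently makes lettuce male sterile and calls for wild-type pollen from the first flower. Your construct contains no RUBY, and the red is the cultivar's own anthocyanin. The promoter alone is no established reason to expect infertility. Harvest each plant separately as its heads ripen, dry the seed and count the filled ones. Healthy lettuce commonly gives a thousand or more, so 200 is a reasonable target.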